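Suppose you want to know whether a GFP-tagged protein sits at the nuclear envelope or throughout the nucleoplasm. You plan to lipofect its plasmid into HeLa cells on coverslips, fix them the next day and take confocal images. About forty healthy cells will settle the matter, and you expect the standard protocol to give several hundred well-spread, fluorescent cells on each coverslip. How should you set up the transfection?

**Question 1. When does a transfection like this need extra protection for the cells?**

It needs protection when lipofection kills the line and the work is short of living, expressing cells. A sensitive human cancer line can lose more than half its cells within two days, much of that through caspase-dependent apoptosis. Dead cells float away, so the coverslip can conceal the loss. In that case, you add the pan-caspase inhibitor Q-VD-OPh at 100 µM, 20 minutes before the complexes, and maintain it until readout or for 48 hours. In HeLa, this can roughly triple the expressing fraction seen under the microscope.

**Question 2. Would that improvement change the answer here?**

It would not. You need forty healthy cells and expect several hundred on one coverslip. Location is judged within each cell, and the conclusion does not depend on what proportion of the culture expresses the protein. Even if many cells die, rescuing them would only enlarge a supply that already exceeds your needs. Rescued cells may also remain stressed, so they would not necessarily be better subjects for imaging.

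**Question 3. What should you do at the bench?**

Seed the cells on coverslips the day before, including one coverslip that will stay untransfected to show background fluorescence. Prepare the DNA and lipid complexes by the standard protocol and add them to the cells in ordinary medium. The next day, rinse, fix, stain the nuclei and mount the coverslips.

Use the untransfected sample to establish background at your imaging settings. Choose well-spread cells with intact nuclei and modest fluorescence, since heavy overexpression can distort localization. Take an optical section through the middle of each of about forty nuclei, and compare the signal at the rim with that in the interior. Ordinary lipofection supplies everything this requires, so go ahead without the inhibitor.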